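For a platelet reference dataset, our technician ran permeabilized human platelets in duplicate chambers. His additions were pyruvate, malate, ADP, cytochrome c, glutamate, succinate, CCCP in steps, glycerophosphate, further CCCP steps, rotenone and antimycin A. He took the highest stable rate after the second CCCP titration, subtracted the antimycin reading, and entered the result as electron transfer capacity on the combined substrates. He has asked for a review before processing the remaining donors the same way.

The only fuel added after uncoupling was glycerophosphate, and it was followed by a fresh titration. A final plateau becomes suspect in permeabilized platelets or PBMCs when 0.5 mM octanoylcarnitine is injected during uncoupled respiration on NADH-linked substrates, because flux can step down. These chambers never contained octanoylcarnitine. His usual reading is appropriate, and he can process the remaining donors as follows.

1. Confirm that oxygen calibration and instrumental background corrections are applied, and that oxygen did not become limiting during the run.

2. Inspect the cytochrome c response, using the laboratory's normal criterion for outer membrane damage.

3. Check that the second titration continued until more CCCP gave no further increase. Platelets can need extra uncoupler once glycerophosphate is present, which his sequence allows for.

4. Mark the highest stable plateau in that titration, avoiding injection spikes and any decline from excess CCCP.

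5. Subtract the antimycin-resistant rate and divide by the platelet concentration in the chamber. This gives electron transfer capacity per cell.

6. As a routine check, compare the ADP-stimulated rate after succinate (P) with the first uncoupled plateau (E), correcting both for antimycin-resistant consumption. These two states share the same substrates. Expect E to be modestly higher, with considerable variation between donors. An E clearly below P would call for a look at drift, uncoupler dosing or inhibition.

7. Compare the duplicates, including their rates after rotenone, and average them if they meet the usual tolerance. If they disagree, check whether one received too little uncoupler.

His entry can stand as calculated, with the substrates listed beside it. There is no reason to switch to an earlier plateau or run an additional protocol for this endpoint.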